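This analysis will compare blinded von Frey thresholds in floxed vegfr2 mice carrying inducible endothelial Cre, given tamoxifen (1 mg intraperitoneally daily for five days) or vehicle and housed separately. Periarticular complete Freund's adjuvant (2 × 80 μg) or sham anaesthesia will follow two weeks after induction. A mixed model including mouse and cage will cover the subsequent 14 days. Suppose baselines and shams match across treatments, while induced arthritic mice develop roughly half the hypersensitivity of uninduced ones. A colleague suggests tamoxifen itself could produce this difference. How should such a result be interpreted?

An induced mouse receives roughly 40 mg/kg of tamoxifen on each of five days. Over the hours following each injection, the drug leaves the peritoneum, is converted to active metabolites and occupies both the Cre fusion protein and native oestrogen receptors. During that week, its immune cells and sensory pathways could well behave differently, so the colleague's mechanism is real.

The mouse then waits two weeks. With a half-life of roughly a day or less, somewhat prolonged by release from oil and fat, exposure should fall to a small fraction of its peak. Its recombined endothelial cells, meanwhile, lose their existing VEGFR2 and cannot replace it. When the adjuvant arrives, and over the following hours as vessels leak and leukocytes enter, the deletion remains while the drug has largely gone. The last filament is applied about four weeks after dosing.

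To explain the result, tamoxifen would need to leave an effect strong enough to halve hypersensitivity throughout this period while leaving normal thresholds untouched. Matching baselines and shams argue against lingering analgesia, sickness or impaired withdrawal. They cannot exclude a lasting change specific to inflammation, but one this large after a modest course and washout is less likely than an effect of losing a receptor central to inflamed vessels. The mouse also shares odours and social stresses only with its own treatment group, but the cage term and matching shams make housing a weak explanation.

The result is best interpreted as evidence that endothelial VEGFR2 contributes to inflammatory mechanical hypersensitivity, with its deletion roughly halving the response, assuming recombination is confirmed. Tamoxifen-treated Cre-negative littermates given adjuvant would directly test the remaining doubt and would be expected to resemble uninduced mice. Whether the relevant endothelium lies in the joint or the nervous system remains open.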